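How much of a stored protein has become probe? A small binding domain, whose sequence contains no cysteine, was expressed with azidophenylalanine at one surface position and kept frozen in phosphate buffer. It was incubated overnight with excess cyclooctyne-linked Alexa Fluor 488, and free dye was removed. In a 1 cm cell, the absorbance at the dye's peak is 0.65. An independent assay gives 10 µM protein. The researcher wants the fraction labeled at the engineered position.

Dye counts can mislead when an engineered cysteine remains in a disulfide dimer and prolonged maleimide treatment labels lysines. That case calls for a nonreducing gel and peptide mapping. Here there is neither cysteine nor maleimide, and the cyclooctyne reacts selectively with the single azide, so the usual calculation holds.

Each labeled molecule contributes one dye. With labeled fraction f, protein concentration P and path length l, Beer's law gives A = εlfP. Taking ε as about 72,000 M⁻¹ cm⁻¹,

f = 0.65/(72,000 × 1 × 0.000010) ≈ 0.90.

About 90% is labeled, and no reduction step is needed.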